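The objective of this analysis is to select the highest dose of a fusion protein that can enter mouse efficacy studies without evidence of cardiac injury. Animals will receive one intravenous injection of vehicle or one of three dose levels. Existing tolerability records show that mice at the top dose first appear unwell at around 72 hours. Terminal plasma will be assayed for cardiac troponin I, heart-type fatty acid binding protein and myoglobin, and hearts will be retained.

The primary comparisons will use troponin at 24 and 48 hours, with a 6–8 hour cohort if resources allow. Each dose will be compared with identically bled vehicle controls from the same hour, avoiding cardiac puncture. The other markers will be supportive because they also originate in skeletal muscle.

Values obtained during illness will not be used to clear a dose. Markers can rise in outwardly healthy mice and normalize before signs develop while damage persists, so those values could make a harmful dose appear acceptable.

A clear troponin elevation at any time will disqualify that dose and all higher ones. Normal light microscopy or echocardiography will not reverse this decision or substitute for a missing collection, since both can miss injury. The highest remaining dose will be selected, subject to electron microscopy of glutaraldehyde-fixed heart, and described as negative at the sampled times only.

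External evidence is limited and inconsistent on whether elevations end after 36 hours or continue at 48. A preliminary top-dose time course will check that this schedule suits our protein.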